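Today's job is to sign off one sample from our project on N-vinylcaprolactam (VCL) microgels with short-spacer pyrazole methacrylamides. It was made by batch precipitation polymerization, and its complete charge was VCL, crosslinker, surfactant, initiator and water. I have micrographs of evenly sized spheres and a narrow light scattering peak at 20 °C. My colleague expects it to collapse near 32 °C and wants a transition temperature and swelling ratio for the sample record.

Is there any reason to doubt that expectation? There would be if one of the project's short-spacer monomers had shared the flask with VCL, since at high loading they can form particles that contain hardly any VCL. This charge has no pyrazole monomer at all. The spheres are ordinary crosslinked poly(VCL), and my colleague's reading is sound.

I'll do the routine characterization. I'll dilute an aliquot in filtered water, cap the cuvette and step from 20 to 50 °C, with readings every degree around the expected transition. Each point gets several minutes to settle and three repeats, with water viscosity adjusted for temperature.

The inflection of the diameter curve will go into the record as the transition temperature. For the volume swelling ratio, I'll divide the cold diameter by the hot diameter and cube the result. I'll also check that polydispersity stays low, since clumping would spoil the hot value. If cooling restores the starting size, I can sign the sample off without further composition work.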